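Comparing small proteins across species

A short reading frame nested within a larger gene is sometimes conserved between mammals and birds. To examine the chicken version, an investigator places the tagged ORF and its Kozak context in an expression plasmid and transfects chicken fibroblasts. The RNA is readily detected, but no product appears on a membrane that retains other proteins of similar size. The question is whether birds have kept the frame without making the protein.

Such a blank may be created by the cloning. Native sequence far ahead of an internal start can favor its recognition strongly enough to offset intervening AUGs, so a minimal insert may simply be scanned past.

The remedy is to compare that insert with two extending to the chicken transcript's 5′ end, one intact and one lacking upstream AUGs. The former preserves regulation, while the latter may yield more and tests whether reinitiation is dispensable. Measure protein and RNA in fibroblasts by the intended delivery route. Gains from plasmids may narrow with mRNA delivery and invert in cell-free systems.

To detect skipping, tag a downstream product in another frame, holding 3′ sequences constant. More of that product and less microprotein, at equal RNA, implicates initiation. An unrelated AUG-free leader of matching length and GC content, followed by stepwise 5′ truncations, separates sequence from distance. Finally, verify any band by mutating its start codon.

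This behavior is sparsely documented and may not extend to birds, so the comparison must be made directly.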